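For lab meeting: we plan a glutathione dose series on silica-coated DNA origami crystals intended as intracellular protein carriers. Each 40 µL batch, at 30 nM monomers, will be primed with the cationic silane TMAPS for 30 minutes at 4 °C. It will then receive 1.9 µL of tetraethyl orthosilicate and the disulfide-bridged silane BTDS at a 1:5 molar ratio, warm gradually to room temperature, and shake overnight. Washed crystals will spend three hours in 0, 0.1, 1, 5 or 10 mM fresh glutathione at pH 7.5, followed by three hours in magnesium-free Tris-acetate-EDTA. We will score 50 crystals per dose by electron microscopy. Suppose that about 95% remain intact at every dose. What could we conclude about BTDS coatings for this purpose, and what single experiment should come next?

A flat result would tempt you to conclude that BTDS coatings cannot open in cells, but consider what else could produce it.

Inactive or insufficient glutathione is unlikely, since it is fresh, the pH permits disulfide exchange, and 10 mM is at the top of the cytosolic range. Fifty crystals per dose would also reveal any large effect. Three hours could miss slow degradation, however, and an intact outline does not exclude protein release.

Could the disulfides break while the crystal stays standing? BTDS carries two silicons, so your ratio supplies 5 × 2 = 10 BTDS silicons for each one from tetraethyl orthosilicate (TEOS). That seems too little TEOS to matter, but it describes the feed, and the deposit may differ. The precursors differ in solubility and hydrolysis rate, so TEOS might deposit preferentially on the primed DNA. Even a thin continuous layer of ordinary silica, which glutathione cannot cleave, could preserve the lattice, though labs report mixed results on whether a little TEOS blocks degradation. None of your stated conditions excludes this.

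The readout also assumes that an unprotected crystal collapses without magnesium. Condensed, cationic TMAPS might hold it together by itself, and your zero-glutathione sample cannot test that.

You could therefore conclude only that this mixed coating gives no visible glutathione-triggered disassembly under these conditions. BTDS coatings in general would remain an open question. More glutathione or a longer exposure would leave the possible permanent scaffold in place, whereas omitting TEOS tests it directly.

I would next compare the present coating with a BTDS-only coating, keeping priming and total silicon constant, at 0 and 10 mM glutathione followed by the same magnesium-free challenge. Include TMAPS-only crystals as a control, because their survival would mean that the assay cannot report coating removal.

I expect the BTDS-only crystals to survive without glutathione and break down more with it. My confidence is only moderate, since BTDS alone may coat poorly or leave its disulfides inaccessible.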